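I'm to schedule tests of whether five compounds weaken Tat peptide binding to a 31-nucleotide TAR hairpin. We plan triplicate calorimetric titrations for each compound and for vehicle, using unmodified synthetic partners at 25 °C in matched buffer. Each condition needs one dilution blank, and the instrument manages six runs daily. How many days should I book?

Test-tube reagents will represent a native interaction, so I ask what detection adds to them. Appendages can obstruct contacts or invent them. An enzyme reporter on the wrong end of a bacterial protein can hinder its secretion, possibly by hiding a signal. In Tat-TAR TR-FRET, streptavidin detection gives bright signal that competitors hardly shift, and I'd want time to validate FLAG detection instead.

But that problem requires an attachment. My partners have none, and the calorimeter reads their heat of binding directly, so there are no tags to compare.

Six conditions in triplicate make eighteen runs, and the blanks bring that to twenty-four. I'll book four days.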